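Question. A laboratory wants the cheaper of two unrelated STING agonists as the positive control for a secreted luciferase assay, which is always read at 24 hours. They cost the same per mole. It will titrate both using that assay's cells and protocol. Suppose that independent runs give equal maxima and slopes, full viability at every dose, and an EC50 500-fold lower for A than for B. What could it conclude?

Model answer. Toxicity might make B look weak, but full viability rules that out.

The design compares dissimilar compounds after one fixed interval, which can favour whichever has the better-suited pace. With an accumulating reporter, a slow agonist may go on gaining potency long after a fast one has nearly stopped, so the gap at 8 hours could be far from 500-fold.

That misleads only when the ratio is applied to another time or treated as a property of the molecules. Here the control will always be read at 24 hours, exactly as it was titrated. Any advantage that A draws from that interval will be there whenever it is used.

The laboratory can conclude that A gives the same control signal in this assay at about one five-hundredth of the cost. It should choose A and take a working dose from the upper plateau of its curve.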